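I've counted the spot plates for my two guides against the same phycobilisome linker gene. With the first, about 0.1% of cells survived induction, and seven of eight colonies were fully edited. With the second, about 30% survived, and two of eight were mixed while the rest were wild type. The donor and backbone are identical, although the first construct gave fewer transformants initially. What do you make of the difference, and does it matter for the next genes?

The first guide is working well, and the second most likely cuts weakly. Cas9 enriches edits by killing unedited cells, so 0.1% survival with seven of eight edited is what you want. With weak cutting, wild-type cells survive and some chromosome copies escape, giving mixed colonies. A damaged second construct is also possible, though only worth sequencing if you plan to reuse it.

The lower transformant count probably reflects leaky Cas9 cutting before induction, although one transformation can't separate that from differences in DNA quality.

It does matter for the next genes, because guide activity is hard to predict:

1. Design two or three guides per gene, making sure each edit destroys the target or PAM.
2. Spot them with and without inducer beside a nontargeting control, using your first guide as the benchmark. Favor those giving about 1% survival or less.
3. Keep constructs that give few transformants, as they may carry your best guides. If you get none, plate more cells, change guide or tighten Cas9 control. In Synechocystis, try Ptrc with its 5′ UTR, the constant region and theophylline riboswitch B, adding an LVA degradation tag to Cas9 if needed. Recheck killing and editing afterward, since turning expression down can leave too little Cas9 to cut every chromosome copy.
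4. If only a weak guide is available, restreak mixed colonies on inducer. Persistent mixtures with a strong guide suggest the gene is essential.

For this gene, take two or three fully edited clones forward, cure the plasmid, and confirm that PCR specific to the wild-type allele stays negative.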